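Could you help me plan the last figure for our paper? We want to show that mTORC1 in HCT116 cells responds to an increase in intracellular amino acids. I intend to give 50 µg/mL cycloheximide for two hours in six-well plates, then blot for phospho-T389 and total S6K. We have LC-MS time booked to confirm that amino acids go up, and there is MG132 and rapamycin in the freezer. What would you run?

I would change how you raise the amino acids. Two hours of cycloheximide could strip out much of the cells' NPRL2, weakening the GATOR1 brake on mTORC1. Your LC-MS could then confirm a larger pool without telling you why phosphorylation rose.

**Build the figure on starvation and add-back.** Rinse the wells and leave them for 50 minutes in medium lacking amino acids, with dialyzed serum. Prepare a complete amino acid mixture with glutamine, neutralize it and warm it. Add enough to match your normal medium, and give the starved controls a mock addition. Serum and glucose should be identical in both. Lyse at 10 minutes and quantify phospho-T389 relative to total S6K, extracting parallel wells for LC-MS.

**If you must keep cycloheximide, shorten the exposure and follow NPRL2.** Take treated and vehicle samples at 0, 5, 10, 15 and 30 minutes for NPRL2, S6K phosphorylation and LC-MS. Endogenous NPRL2 is difficult to see, so confirm that the band disappears on depletion, or knock in a tag. NPRL3 persists and would falsely reassure you. Normalize NPRL2 to loading, plot its natural logarithm against minutes, and calculate half-life = −0.693/slope. The working estimate is about 15 minutes, but it rests on overexpressed, tagged protein, and how much signal the loss causes is unknown.

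**Let the order of events set your claim.** If amino acids and phosphorylation both increase ahead of any NPRL2 decline, use that early window, noting that unstable inhibitors like REDD1 might still contribute. If they don't, present the panel as an effect of inhibiting translation.

**Don't rely on either freezer drug to settle this.** Rapamycin silences S6K under both explanations. Proteasome inhibition raises NPRL2, but also moves it into the nucleus and cuts amino acid recycling, so MG132 would give you an ambiguous rescue.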